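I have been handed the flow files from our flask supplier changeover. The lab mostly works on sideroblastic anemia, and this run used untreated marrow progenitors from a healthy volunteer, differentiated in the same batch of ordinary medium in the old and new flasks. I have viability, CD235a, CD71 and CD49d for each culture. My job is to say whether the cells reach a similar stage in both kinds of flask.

I should stage these by the markers, as we normally do. I would distrust falling CD71 and CD49d in our heme-deficient or iron-loaded cultures, where both can be low despite immature morphology. This run, however, used untreated healthy cells in ordinary medium, so that concern does not arise. I will select live erythroid singlets, keep the gates fixed across files, and compare the fraction low in both markers between flask types, alongside the spread among replicates. A larger fraction can be read as a more mature culture.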